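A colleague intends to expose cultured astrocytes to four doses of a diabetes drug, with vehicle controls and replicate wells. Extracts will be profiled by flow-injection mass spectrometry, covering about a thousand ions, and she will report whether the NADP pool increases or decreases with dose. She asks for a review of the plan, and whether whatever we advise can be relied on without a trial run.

Remeasure fresh dosed and vehicle cultures using rapid quenching, cold extraction and calibrated, targeted LC-MS for NADP+ and NADPH, comparing both assays per cell. Untargeted profiling can reverse the pool's direction, although the only known case involves cancer cells and is unexplained.

Fresh cultures, calibration and per-cell comparison need no trial. Recovery from astrocytes is untested, so check it by spiking both forms into treated and control samples at extraction.

Report the direction if the assays agree. Otherwise, give the targeted result and the discrepancy, or neither direction if unequal recovery could explain that result.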